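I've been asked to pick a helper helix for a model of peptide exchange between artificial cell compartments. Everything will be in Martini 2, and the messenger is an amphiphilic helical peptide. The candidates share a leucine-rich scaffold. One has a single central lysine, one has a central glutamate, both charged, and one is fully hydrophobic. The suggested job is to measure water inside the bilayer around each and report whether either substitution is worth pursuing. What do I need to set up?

These differ at a central residue, so water alone could make me dismiss a useful substitution. A single central charge of either sign eases crossing. It depletes midplane tails without drawing in extra water, and the depletion itself does a fair share of the work. I therefore need a tail count.

I'll give each helix its own bilayer and run 1 μs replicas, since a water difference of a few percent could easily be noise. For tails, I'll average beads within 2.0 nm laterally of the helix and 0.5 nm of the midplane. For water, my limits will be 2.5 nm laterally and 2.0 nm from the midplane. The hydrophobic helix sets the baseline, and fewer tails mean more depletion.

Since labs don't all agree on this behavior, I want to see it hold for our messenger. With only three candidates, I can compute crossing barriers for them all, which will also settle any conflict between the counts. Both charged helices go through to that calculation, however dry they look.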